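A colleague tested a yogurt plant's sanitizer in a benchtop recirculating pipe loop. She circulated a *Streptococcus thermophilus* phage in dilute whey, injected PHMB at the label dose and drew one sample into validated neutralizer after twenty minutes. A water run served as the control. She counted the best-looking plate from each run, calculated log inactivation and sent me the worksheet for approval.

The active ingredient is PHMB, which can stick phages together while leaving them infectious. Ten stuck together make one plaque, resembling a log of kill despite perfect neutralization. Her single plate cannot expose that.

I would request three runs sampled at 0, 2, 10, 20 and 30 minutes, with every tenfold dilution titered separately. Repeated rebounds exceeding the water run's scatter, or repeated mismatches between dilutions, make inactivation unquantifiable and suggest clumping. Consistent titers would justify reporting fewer plaque-forming units, though I would want electron micrographs before approving the word "inactivation."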